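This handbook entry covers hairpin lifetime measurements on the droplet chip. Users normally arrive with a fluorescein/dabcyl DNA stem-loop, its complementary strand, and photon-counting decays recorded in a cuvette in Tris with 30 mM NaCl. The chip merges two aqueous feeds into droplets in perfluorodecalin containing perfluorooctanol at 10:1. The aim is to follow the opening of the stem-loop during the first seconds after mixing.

1. Replace your cuvette buffer with 150 mM NaCl, 0.2 mM MgCl2 and 25 mM Tris, pH 7.5. Low salt can distort decays in these droplets even for probes that ignore salt in cuvettes.
2. Fill both feeds with it, so that mixing cannot dilute the salt.
3. Record stem-loop and duplex decays in both formats, because 150 mM is established for only one probe and carrier.
4. If they differ, increase salt in both until they match. Failing that, try a better-passivating surfactant and recheck, since the interface is implicated.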